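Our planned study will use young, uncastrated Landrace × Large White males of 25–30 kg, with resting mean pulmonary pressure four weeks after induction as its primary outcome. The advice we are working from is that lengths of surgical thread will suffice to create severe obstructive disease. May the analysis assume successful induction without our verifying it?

We will rely on the method but verify our execution. Long silk alone leaves these pigs with blocked large arteries and pressures near 50 mmHg at four weeks.

Three weekly sessions (left, right, left, excluding the right cranial lobe) will each deliver about 15–30 size 0, 15 cm strands individually. Delivery will cease beyond 40, 45 and 50 mmHg, respectively, or earlier with declining output, mean systemic pressure below 60 mmHg or full occlusion.

For the first three pigs, we will tabulate strand counts, plus angiograms and pressures around every session and at follow-up. Enrollment will continue once occlusion persists and pressure approaches 50 mmHg.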